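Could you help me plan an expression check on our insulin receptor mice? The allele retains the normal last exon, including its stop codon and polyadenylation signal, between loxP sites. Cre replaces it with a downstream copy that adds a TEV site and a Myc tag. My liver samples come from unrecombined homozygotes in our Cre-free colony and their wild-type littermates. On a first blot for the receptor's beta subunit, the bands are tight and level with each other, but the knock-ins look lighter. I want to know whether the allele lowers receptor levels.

You can answer this with a standard quantitative Western blot.

Extra work is needed when tagged protein is compared with untagged protein, because even a small tag can blur the band and make normal levels seem reduced. The remedy there is to give both genotypes protease and mock treatments and read abundance from the digested samples. Your animals have never had Cre, so their receptor ends at its usual stop codon and carries neither Myc nor the TEV site. You are comparing the same protein in both groups, and I would proceed as follows.

1. Choose several animals per genotype, matched for age, sex and feeding state, and sample the same liver lobe.
2. Homogenize all samples in your usual lysis buffer with protease inhibitors. Measure protein concentration, then denature them identically in reducing sample buffer.
3. Blot serial dilutions of a pooled lysate, and select a load and exposure at which signal is proportional to input.
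4. Load equal amounts with the genotypes interspersed on one gel. After transfer, record a total protein stain and probe with your beta subunit antibody.
5. Subtract local background from each band and normalize to that lane's total protein. Combine technical replicates into a single value for each animal.
6. Compute R = mean knock-in signal / mean wild-type signal, with a confidence interval based on variation among animals.

Take R as the relative receptor abundance. An interval entirely under one supports a real reduction, which is plausible because inserted DNA can affect transcription or RNA processing without changing the protein. A narrow interval around one supports roughly normal expression, while a wide one leaves the question open.

Once you cross in Cre and compare the tagged receptor with wild type, add the digestion. For the livers you have now, go straight to the blot.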